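Neuroscientists might reasonably assume that brain slices given equal rest can be fairly compared. However, the capacity to weaken synapses appears over hours after slicing, and more slowly in old rats, for reasons still unsettled. An apparent age deficit at four hours largely vanishes by six. A single early measurement can confuse how soon something happens with how much eventually does.

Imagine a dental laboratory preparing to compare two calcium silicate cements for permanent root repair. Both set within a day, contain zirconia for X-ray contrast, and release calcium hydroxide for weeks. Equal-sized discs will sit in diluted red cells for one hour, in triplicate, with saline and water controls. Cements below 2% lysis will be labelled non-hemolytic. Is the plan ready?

It too takes one snapshot of an unfinished process, so slow action could pass for none. The cements stand in for the slices, and lysis for the emerging response. Both might earn a reassuring label too soon.

Reactive bone ceramics can tie at one hour yet produce large, very different amounts of lysis by 24, probably by altering their surroundings. Unlike the slices, they grow less alike. Whether these cements do so needs testing.

The laboratory should add separate 24-hour triplicates at 37 °C, with saline and water controls incubated equally long and cell-free cement blanks at both times. Any late damage should appear as lysis above the matching saline control. It should report both readings, and wait for the second before labelling either cement.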